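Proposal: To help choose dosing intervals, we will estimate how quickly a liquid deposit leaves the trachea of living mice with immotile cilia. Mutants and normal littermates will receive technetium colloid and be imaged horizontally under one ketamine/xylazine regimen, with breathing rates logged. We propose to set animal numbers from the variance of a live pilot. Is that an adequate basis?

Review: Genetic background is the obvious concern, but littermate controls address it. More interesting is that one transport mechanism is missing while only the overall result is recorded. A backup can then hide the loss, which misleads whenever the result is attributed to the missing mechanism. Exhalation can hold such mutants near 80% of normal clearance, and cannot be subtracted as a fixed amount. A claim about cilia would call for deposition and imaging immediately after euthanasia at 37°C, validated locally because laboratories' findings vary.

Your stated quantity, however, is total removal from a living mouse. Whatever airflow carries away belongs in that number, and breathing animals are the right preparation. Proceed with the live pilot, keep anesthetic and posture as specified, and use each genotype's variance to choose group sizes that give the precision you need.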